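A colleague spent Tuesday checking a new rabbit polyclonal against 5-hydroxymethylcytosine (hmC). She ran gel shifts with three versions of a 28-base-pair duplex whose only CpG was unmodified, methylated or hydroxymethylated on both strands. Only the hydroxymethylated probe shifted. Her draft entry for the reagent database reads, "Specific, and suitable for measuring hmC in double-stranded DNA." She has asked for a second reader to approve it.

The gel supports specificity, but the claim about measurement needs two more probes. All three of hers are symmetric, whereas genomic hmC can also face unmodified C or 5-methylcytosine (mC). An antibody can pass her test, bind hmC/mC well, and still almost ignore hmC/C at high concentration. The blank mC/mC lane shows that methylation alone is insufficient for binding. It leaves open whether methylation helps the antibody recognize hmC on the other strand.

She should add hmC/C and hmC/mC in the same sequence, plus a single-stranded hmC positive control. Annealing with excess unlabelled strand will stop leftover labelled strands from imitating duplex binding. She should then compare shifted/(shifted + free) across an antibody titration. Both new duplexes contain exactly one hmC, so a gap between them, with mC/mC still unbound, shows dependence on the partner.

This behaviour is documented for only one polyclonal with short synthetic DNA, and hers may differ. If the gap appears, the entry should warn of probable hmC/C undercounting and tell users to denature DNA for general hmC surveys.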